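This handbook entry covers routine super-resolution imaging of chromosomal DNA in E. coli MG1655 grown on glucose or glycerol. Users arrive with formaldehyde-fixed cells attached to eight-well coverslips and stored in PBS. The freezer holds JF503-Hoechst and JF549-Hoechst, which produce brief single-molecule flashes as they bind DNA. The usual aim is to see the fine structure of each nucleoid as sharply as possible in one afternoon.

1. Treat with 0.5% Triton X-100 for 45–60 minutes and wash, so that probe can reach the DNA.
2. **Image in freshly made 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl.** Set the pH to 8.0 last, because MEA shifts it. Although these probes flash in PBS, they are brighter here, with similar binding times. JF503-Hoechst benefits most, giving roughly double the signal. No oxygen scavenger is required.
3. Start at 400 pM probe and work towards 800 pM, stopping before spots overlap, which spoils fitting.
4. Acquire 10,000–15,000 HILO frames at 1–5 kW/cm². Use 20–30 ms exposures to match the binding events.
5. On first use, image the same cells in PBS too, with unchanged settings and at least three intervening washes. Compare photons per frame and nearest-neighbour precision on unmerged data, because merging mixes brightness with duration.
6. Verify similar event lengths and a steady localisation rate, to check for induced blinking. Then merge consecutive localisations.
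7. For samples containing PAmCherry, substitute thiol-free 150 mM Tris at pH 8.0, since reducing buffers can impair that protein.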